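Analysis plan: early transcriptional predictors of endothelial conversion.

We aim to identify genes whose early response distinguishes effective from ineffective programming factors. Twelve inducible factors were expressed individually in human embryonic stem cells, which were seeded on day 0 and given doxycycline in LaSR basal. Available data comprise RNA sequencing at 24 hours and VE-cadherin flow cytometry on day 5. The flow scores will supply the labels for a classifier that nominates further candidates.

Labels will be verified before training, because culture conditions can make effective factors appear ineffective. Sparse replating can lift SOX17 from a few percent positive to nearly half, and plain DMEM/F12 can roughly triple ETV2 conversion relative to LaSR basal.

Since other factors may respond differently, each will be retested in LaSR basal, mTeSR and plain DMEM/F12, both undisturbed and replated on day 2 at about 18,000 cells/cm². Induction length and added growth factors will remain fixed. Only expressed factors that stay low throughout will be provisionally labelled ineffective.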